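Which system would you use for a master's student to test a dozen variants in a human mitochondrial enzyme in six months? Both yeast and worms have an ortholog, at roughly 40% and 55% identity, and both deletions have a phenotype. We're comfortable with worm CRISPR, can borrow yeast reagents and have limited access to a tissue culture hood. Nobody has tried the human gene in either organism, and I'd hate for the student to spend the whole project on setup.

I would use yeast, with a firm decision point at six weeks. The difference between 40% and 55% identity is a weak guide to complementation, and yeast lets you try several designs at once and get an answer quickly. Once one works, a dozen variants are just a dozen plasmids.

The main avoidable failure is mitochondrial import. If the enzyme has a cleavable presequence, build both the full-length protein and a version with a yeast presequence, from the ortholog or COX4, fused to the mature human sequence. Put each on a centromeric plasmid under the ortholog's promoter and under a stronger one such as TEF1. Compare those four with empty vector and the yeast gene. For a respiratory phenotype, spot tenfold dilutions on 2% glucose and 3% glycerol, and grow for three to five days at 30 and 37 degrees, since heat often exposes mild variants.

Check first whether the deletion loses mitochondrial DNA, because then even the yeast gene won't rescue it. If so, transform the heterozygous diploid and sporulate, or delete the gene under cover of a URA3 plasmid and shuffle that out on 5-FOA.

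Use the lowest expression that rescues well, as overexpression hides partial defects. Test three independent transformants per variant, alongside a common benign variant and a catalytically dead control. Building these in months two and three leaves time for growth curves, westerns, an enzyme assay and writing.

If nothing rescues by week six, switch to CRISPR edits of the conserved residues in the worm gene, which needs no humanization and uses skills you have. Align all twelve positions now so that this fallback is ready. Worms would be my first choice if nearly all are conserved there and the phenotype is easy to score, particularly if the enzyme belongs to a complex that may reject a human subunit. Save the hood for confirming one or two interesting variants.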